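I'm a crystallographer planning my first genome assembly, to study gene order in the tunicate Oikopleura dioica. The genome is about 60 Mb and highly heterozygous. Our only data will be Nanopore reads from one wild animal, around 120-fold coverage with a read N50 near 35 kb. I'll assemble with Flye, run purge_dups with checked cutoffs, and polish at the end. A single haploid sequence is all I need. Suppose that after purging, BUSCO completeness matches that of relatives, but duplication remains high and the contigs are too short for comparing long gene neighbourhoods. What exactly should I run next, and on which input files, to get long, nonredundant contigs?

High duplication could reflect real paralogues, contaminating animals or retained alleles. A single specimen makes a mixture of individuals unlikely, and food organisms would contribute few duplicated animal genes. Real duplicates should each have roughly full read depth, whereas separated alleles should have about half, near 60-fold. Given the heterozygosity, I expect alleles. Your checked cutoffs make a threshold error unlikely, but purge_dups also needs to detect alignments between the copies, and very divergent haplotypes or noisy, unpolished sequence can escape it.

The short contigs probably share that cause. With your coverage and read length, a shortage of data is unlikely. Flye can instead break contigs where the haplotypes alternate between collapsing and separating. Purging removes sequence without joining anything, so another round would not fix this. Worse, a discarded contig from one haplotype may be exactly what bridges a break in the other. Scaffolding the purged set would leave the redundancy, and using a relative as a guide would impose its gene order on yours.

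Could Flye be spared the second haplotype altogether? The flagged haplotigs identify its reads, and removing those should remove many of the forks that break contigs. Affected regions would keep about 60-fold coverage, which is enough.

So concatenate purged.fa and hap.fa from purge_dups, and align your reads to that combined file, so that both alleles compete for each read. LAST followed by last-split gives unique placements. Discard reads assigned mostly to haplotigs, keep everything else including unaligned reads, and run Flye from scratch on the remainder. Purge the new assembly and repeat until no haplotigs are flagged, which gives missed alleles further chances to be caught.

Reset the cutoffs each round, because filtered regions now sit at half depth without being redundant. Save every assembly, since filtering could overshoot and the last need not be best. Polish the round that best combines high N50 with low BUSCO duplication while keeping completeness, and use that mosaic of the two haplotypes for your gene neighbourhoods.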